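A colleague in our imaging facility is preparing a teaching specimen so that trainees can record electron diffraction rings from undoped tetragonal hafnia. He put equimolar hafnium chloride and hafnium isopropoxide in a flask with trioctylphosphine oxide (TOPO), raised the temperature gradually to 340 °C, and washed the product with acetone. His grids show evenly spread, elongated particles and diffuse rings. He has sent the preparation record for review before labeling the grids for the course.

Most people would start as he did, by mixing first and capping the final temperature. However, that route yields monoclinic rods, probably nucleated during heating, so his label would mislead the trainees. He should prepare a new specimen by bringing the TOPO alone to 340–390 °C under argon and adding the premixed powders in a single portion, with vigorous stirring, a shield, and hood ventilation. Both ends of that range give tetragonal dots, with the hotter end giving slightly smaller ones. He should index the new rings at low dose before labeling anything.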